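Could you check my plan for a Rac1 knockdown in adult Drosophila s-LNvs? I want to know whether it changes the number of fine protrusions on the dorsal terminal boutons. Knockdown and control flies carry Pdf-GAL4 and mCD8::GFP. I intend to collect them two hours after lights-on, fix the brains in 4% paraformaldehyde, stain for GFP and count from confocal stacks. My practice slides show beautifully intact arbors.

Count the protrusions in freshly dissected, unfixed brains, using native GFP fluorescence. Living s-LNv boutons bear many thin filopodia that fixation removes even when the arbor looks intact, so your slides could hide a knockdown effect. Dissect one brain at a time in physiological saline, place it posterior side towards the objective on poly-lysine-coated glass, and aim to finish imaging within about 15 minutes. Score filopodia per bouton and per terminal blind, with each brain as one replicate. Match reporter copy number and temperature across genotypes, because membrane-targeted reporters and temperature may themselves influence remodelling.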